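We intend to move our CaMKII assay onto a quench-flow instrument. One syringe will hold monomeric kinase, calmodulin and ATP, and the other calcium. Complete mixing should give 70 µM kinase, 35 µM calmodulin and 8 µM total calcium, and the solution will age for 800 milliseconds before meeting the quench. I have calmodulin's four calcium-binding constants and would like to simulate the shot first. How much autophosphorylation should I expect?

The usual estimate puts those constants into an Adair-Klotz equation and allows only four-calcium calmodulin to bind kinase, but here it can land far above a detailed kinetic prediction. With so little calcium and so short a delay, expect a model that follows the lobes separately to give much less, potentially around a hundredth as much. The probable reason is that the fast N-lobe and slow C-lobe are seldom full at the same moment.

To get your number, allow each lobe zero, one or two ions, and write mass-action equations for all nine combinations, on and off the kinase. Choose rates that satisfy dissociation data and microscopic reversibility. Give paired subunits a phosphorylation rate near 1 per second with four ions bound, and 0.05 to 0.1 per second with one lobe loaded. The syringe delivers a finite dose, so conserve the 8 µM calcium across every species. Read the output at 0.8 seconds.

The hundredfold figure compares models, so use a pilot shot to check the absolute yield. Set that shot's detection range around the lower, kinetic prediction.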